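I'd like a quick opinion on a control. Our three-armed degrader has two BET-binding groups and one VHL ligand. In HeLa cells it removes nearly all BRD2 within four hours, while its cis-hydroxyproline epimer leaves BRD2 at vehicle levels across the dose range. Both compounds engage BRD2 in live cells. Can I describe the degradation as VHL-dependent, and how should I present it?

The standard control is the epimer comparison, which can mislead when a molecule also recruits CRBN, because higher epimer exposure can let that second ligase conceal the loss of VHL. Your other two arms both bind the target, so there is no second ligase to compensate. The epimer is a sound yes-or-no control here, and yours evidently enters cells.

Go ahead as usual. Normalize BRD2 to vehicle, plot both dose responses together, give the parent's DC50 and Dmax, and state that degradation requires VHL binding.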